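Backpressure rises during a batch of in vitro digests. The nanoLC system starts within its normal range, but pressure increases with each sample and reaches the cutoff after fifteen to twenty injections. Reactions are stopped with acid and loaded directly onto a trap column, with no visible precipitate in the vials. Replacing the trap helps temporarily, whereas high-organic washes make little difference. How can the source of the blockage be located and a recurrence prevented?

My best bet is that proteasome or other enzyme protein is accumulating on the trap. Acid stops the reaction but leaves denatured protein and invisible aggregates in the sample, and high organic often fails to dissolve them. Particles from tubes, beads or septa come next, followed by debris from a worn injector seal.

To locate the blockage, record pressure at a fixed flow and solvent composition, then remove components from the outlet backwards, depressurising each time. The largest abnormal drop identifies the restriction, probably the trap given that replacement helps. Fit a new one and compare the pressure rise over about five injections of each of these, in order:

- Inject clean loading solvent first. A rise implicates the system or vials, so replace the solvent and inspect the rotor seal, needle seat and septa.
- Next, use acidified reaction buffer with substrate but no enzyme. A rise suggests particles or aggregated substrate, so filter the buffer and lower the substrate load.
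- Finish with acidified enzyme in buffer. A rise only here points to the enzyme preparation, including any carrier protein.

For prevention, I'd clean up every digest offline on a C18 tip. Acidify to about 0.5% TFA, spin at 16,000 g for ten minutes, and load the supernatant. Wash with 0.1% TFA, elute with 40 to 50% acetonitrile, dry, and redissolve in loading solvent. Spin again and leave the last few microlitres behind. Aggregates and much of the protein will stay on the disposable tip.

If pressure still climbs, try a prerinsed 10 kDa centrifugal filter, which removes protein more thoroughly but can lose hydrophobic peptides. Check recovery with a known digest for either method. Injecting less also helps, and a replaceable inline filter will catch remaining particles.

Log the loading pressure at the same point in every run, and pause at about 20% above baseline so that you can intervene before losing a sample.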